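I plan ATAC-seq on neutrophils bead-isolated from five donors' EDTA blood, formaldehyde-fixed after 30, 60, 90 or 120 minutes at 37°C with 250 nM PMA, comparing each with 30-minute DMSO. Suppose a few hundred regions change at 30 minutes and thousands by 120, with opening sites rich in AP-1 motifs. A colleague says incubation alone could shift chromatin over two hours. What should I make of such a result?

The 30-minute comparison is matched for donor, solvent and time. Later comparisons add up to 90 minutes of incubation, whose effects do not cancel. AP-1 motifs cannot settle the matter, since handling stress can also activate AP-1.

To explain the result, however, that extra incubation would have to change thousands of regions consistently across donors. Neutrophils held in blood remain fairly quiet over this interval, and EDTA suppresses adhesion and complement activation. Early handling effects are also already present in the control. By contrast, 250 nM PMA is a near-maximal stimulus of protein kinase C, upstream of AP-1, and can act despite extracellular calcium chelation. Drift is likely to be small beside it.

Recovery could also differ if activated cells clump or lyse. EDTA limits clumping, and most PMA-induced lysis occurs later, while wholesale decondensation would tend to flatten peaks without favouring particular motifs.

The result is best read as a real, progressive PMA response with AP-1 as a likely participant. The colleague's concern could affect individual weak late changes, but is unlikely to explain the overall pattern. A 120-minute DMSO sample would resolve those sites and should look much like the 30-minute control.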